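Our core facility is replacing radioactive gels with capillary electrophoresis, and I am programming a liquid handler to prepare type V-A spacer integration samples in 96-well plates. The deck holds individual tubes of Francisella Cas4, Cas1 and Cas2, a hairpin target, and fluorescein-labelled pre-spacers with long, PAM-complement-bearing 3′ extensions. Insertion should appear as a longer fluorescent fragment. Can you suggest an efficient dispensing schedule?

Program two enzyme dispenses. Pooling the proteins saves tips, but Cas1 can suppress the Cas4 trimming these substrates require, so expect no product peak, whatever the detector. The first dispense should bring Cas4 alone to about 5 µM on 10 nM DNA in magnesium buffer containing DTT. Hold at 18 °C for 30 minutes. The second delivers Cas1 to 1 µM, Cas2 to 5–10 µM and target, followed by 30 minutes at 30 °C. Use pilot wells to find a Cas4 exposure that shortens the DNA without consuming it.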